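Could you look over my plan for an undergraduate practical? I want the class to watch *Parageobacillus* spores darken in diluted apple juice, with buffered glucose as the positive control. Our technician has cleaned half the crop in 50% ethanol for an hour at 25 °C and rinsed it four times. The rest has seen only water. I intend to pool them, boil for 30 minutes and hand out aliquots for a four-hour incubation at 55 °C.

Keep the halves separate, and boil only the water-washed one, cooling it on ice afterward. The ethanol has already activated the other half, so hand that out unheated. Boiling it would cut germination in your glucose control to about one spore in twenty at best, despite the rinses. Each aliquot should receive just one activation.

Whether juice behaves the same way is unknown. Before class, rehearse with untreated, ethanol-only, heat-only and ethanol-then-heat aliquots in juice, 100 mM glucose and plain buffer, then choose a single treatment that responds.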